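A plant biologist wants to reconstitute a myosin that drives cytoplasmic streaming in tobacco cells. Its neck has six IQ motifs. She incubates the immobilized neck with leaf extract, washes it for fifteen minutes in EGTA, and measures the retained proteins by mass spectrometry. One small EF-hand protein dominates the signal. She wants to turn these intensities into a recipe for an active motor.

Let a chain initially occupy a fraction θ of one site. After washing for time t without rebinding, the remaining occupancy is θ exp(−kt), where k is its dissociation rate constant. Its signal is therefore proportional to Σ θᵢ exp(−kᵢt), summed over sites.

Site number enters linearly, whereas dissociation enters exponentially. One site with kt = 0.1 keeps about 90% of its chain, while five sites with kt = 10 keep essentially nothing. Calmodulin could thus dominate the functional neck in EGTA yet go undetected.

Calcium can change k, so compare pulldowns in 1 mM calcium and 1 mM EGTA against IQ-free controls. Neither guarantees retention, so coexpress calmodulin with the enriched protein regardless, and purify with free calmodulin.

Free chains permit rebinding. Under simple competition, calmodulin occupancy is (C/Kc)/(1 + C/Kc + L/Kl), where C and L are free calmodulin and competitor concentrations, and Kc and Kl are their dissociation constants. Raising C fills vacancies, while raising L displaces calmodulin and can slow the motor.

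Whether this plant myosin follows that model needs testing. Titrate both proteins, singly and jointly, into EGTA gliding assays, spanning 0–10 µM calmodulin. If both predictions hold, saturate with calmodulin and provide the tight binder solely by coexpression.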